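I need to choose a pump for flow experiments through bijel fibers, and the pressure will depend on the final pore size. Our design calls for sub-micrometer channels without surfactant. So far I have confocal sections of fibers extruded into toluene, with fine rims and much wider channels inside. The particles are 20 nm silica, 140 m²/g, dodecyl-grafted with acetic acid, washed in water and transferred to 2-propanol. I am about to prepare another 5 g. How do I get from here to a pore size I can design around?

Hold off on the pump until you have controlled the particles' last aqueous pH. Even three washes leave it near 3, which affects charge after transfer into alcohol. Raising it to 7–8 can shrink pores about tenfold. Permeability scales with pore width squared for similar geometry, so your pressure estimate could move about a hundredfold.

1. Calculate silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², 13% takes 0.12 mmol/g, or 0.60 mmol for your batch.
2. Graft at 70 °C in ethanol, water and acetic acid, then centrifuge and redisperse in water three times.
3. Stir in 0.1 M NaOH to a measured pH of 8. This is the decisive step. Avoid overshooting, as silica dissolves beyond pH 10.
4. Spin down and resuspend in 2-propanol twice, finishing at 30–40 wt%.
5. Verify that particle size stays near 20 nm and that electrophoretic mobility is more negative than in an unadjusted aliquot. A small shift is normal.
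6. Mix a near-critical precursor with 16 wt% particles. Use about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and extrude into toluene.
7. Cast a small grid of pH against grafting, since their best values are linked. Include 13% at pH 8 and 17% at pH 7.
8. Measure confocal pore sizes along the whole radius, watching for coarse cores and water cavities. Plain hexane can disintegrate the fibers, so image in hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide. Keep those specimens out of flow experiments.

Contact angles cannot replace this grid, because they respond only weakly to pH. Nor should you keep charge low to speed adsorption, which here gives coarser fibers.

These settings come from one silica and liquid system, and more charge may not always help. Base the pump estimate on your own new radial profiles.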